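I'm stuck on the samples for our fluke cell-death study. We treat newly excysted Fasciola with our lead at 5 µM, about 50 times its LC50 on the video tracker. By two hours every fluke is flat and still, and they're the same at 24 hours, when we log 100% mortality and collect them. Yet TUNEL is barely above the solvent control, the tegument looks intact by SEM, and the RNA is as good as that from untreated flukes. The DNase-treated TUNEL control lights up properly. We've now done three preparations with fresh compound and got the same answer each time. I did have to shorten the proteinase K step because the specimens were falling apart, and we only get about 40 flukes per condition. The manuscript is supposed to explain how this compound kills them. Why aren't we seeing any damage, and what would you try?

My best bet is that your flukes are paralysed but alive. The tracker measures movement, so your LC50 is really an IC50 for motility. Juveniles can lie still for days without dying, even far above that concentration, which would explain the intact tegument, good RNA and low TUNEL signal.

Test it with a live/dead stain at 24 hours, alongside solvent and heat-killed controls. Wash three times in PBS at 37°C, add 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide, and image after 20 minutes at 37°C in the dark. Green only means viable and red only means dead. List ambiguous flukes separately. Measuring ATP is less decisive, since it may fall in living, paralysed flukes.

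Also try a washout. Treat for 2 or 24 hours, wash thoroughly, and follow recovery in drug-free medium for 72 hours, using about ten flukes per group. Recovery settles it, but continued stillness doesn't, because the compound may wash out slowly.

If they're alive, extend exposure to three to five days and collect for TUNEL and SEM if viability starts to fall. If they're dead, they may have died without DNA fragmentation, and I'd use TEM to look for mitochondrial and other internal damage. The shortened proteinase K step is an unlikely culprit, provided your DNase control had the same digestion and stains throughout the body.

For the manuscript, report 100% immobilisation with survival not determined, and claim killing only with independent evidence of death. Rapid flaccid paralysis could reflect a neuromuscular target or energy depletion, and could be enough to stop juveniles crossing the gut wall, so it would still give you a worthwhile paper.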